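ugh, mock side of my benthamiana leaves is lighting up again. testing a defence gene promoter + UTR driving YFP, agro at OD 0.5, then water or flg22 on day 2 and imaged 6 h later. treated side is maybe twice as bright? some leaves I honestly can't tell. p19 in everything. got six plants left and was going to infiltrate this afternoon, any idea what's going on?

Most likely the Agrobacterium itself is inducing your defence promoter, and p19 lets stable YFP build up before flg22 arrives. Water infiltration may add a wound response.

Today, drop the reporter to OD 0.1, with three plants getting no p19 and three getting it at 0.1. Wait until day 3 for the initial response to ease. Give each leaf untouched, water and 1 µM flg22 reporter patches, then image just before treatment and at 6 hours with identical, unsaturated settings. Compare each patch's increase.

Bright untouched patches point to agro or basal promoter activity, while a rise with water alone means handling, so infiltrate gently and measure away from syringe marks.

If it's still murky, switch to firefly luciferase, which tracks induction better, or check YFP transcripts at about an hour.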